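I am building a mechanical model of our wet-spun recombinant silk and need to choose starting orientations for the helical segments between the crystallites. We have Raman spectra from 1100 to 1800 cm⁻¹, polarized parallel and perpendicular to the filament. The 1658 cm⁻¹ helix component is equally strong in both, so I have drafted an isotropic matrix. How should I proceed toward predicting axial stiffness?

Test that isotropic matrix first, because your stiffness prediction depends on it. Coexisting α- and 3₁-helices can both be aligned yet erase each other's amide I polarization. Fit your spectra jointly and calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the heights at 1266, 1241 and 1416 cm⁻¹. Keep random orientations only if these are also convincingly near zero. If 1266 and 1416 are clearly polarized, model oriented helices, varying proportions and alignment because the spectra cannot fix both. Sheets also contribute at 1241, so that band alone settles nothing. For ambiguous results, run both models.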